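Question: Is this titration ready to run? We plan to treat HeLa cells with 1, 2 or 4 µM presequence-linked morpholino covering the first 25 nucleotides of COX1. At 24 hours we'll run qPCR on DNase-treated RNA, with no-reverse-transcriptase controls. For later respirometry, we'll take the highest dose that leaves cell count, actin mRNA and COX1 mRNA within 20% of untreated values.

Best answer: People will ask about mitochondrial DNA contaminating the qPCR, but your digestion and controls cover that. The weak spot is that one of your health markers is also your target. Stopping a message from being read can alter how much of it a cell keeps, so success can resemble damage. Your rule could reject every effective dose and select one that barely works.

Although it cannot cleave RNA, a morpholino blocking COX1 translation can cause a rapid, large drop in that mRNA in human cells. This may not hold everywhere: ribosome inhibitors lower it in some labs and raise it or leave it alone in others, for unknown reasons. Find out what your HeLa cells do.

Remove COX1 mRNA from the acceptance rule. Choose the dose by labeling new mitochondrial proteins under emetine, looking for COX1 synthesis to drop within about three hours while the other products persist. Judge harm from cell count, mitochondrial DNA copy number and several untargeted mitochondrial transcripts, within the first 48 hours. Still measure COX1 mRNA against both actin and those transcripts, but don't reject a dose because it alone falls.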